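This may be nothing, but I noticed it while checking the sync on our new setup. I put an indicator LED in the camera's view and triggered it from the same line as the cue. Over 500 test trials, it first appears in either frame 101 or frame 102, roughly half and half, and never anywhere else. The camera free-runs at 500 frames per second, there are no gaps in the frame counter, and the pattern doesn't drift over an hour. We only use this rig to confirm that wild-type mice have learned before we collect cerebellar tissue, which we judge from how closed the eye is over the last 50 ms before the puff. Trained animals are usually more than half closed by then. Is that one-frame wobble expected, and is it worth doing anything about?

Yes, that wobble is expected, and you don't need to do anything about it. At 500 frames per second, frames are 2 ms apart. Because the camera free-runs, the cue arrives at a different point in the frame cycle on each trial, so the LED is sometimes caught in one frame and sometimes in the next. Two adjacent frames, no dropped frames and no drift over an hour are what a healthy setup looks like.

Your 50 ms window contains 25 frames, so a one-frame shift changes just one of them, which won't affect whether a mouse with its eye more than half closed counts as trained. Even if the window's last frame overlaps the puff trigger, the reflex takes longer than 2 ms to move the lid.

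Note in the rig log that cue alignment is good to one frame, and go ahead with your animals.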